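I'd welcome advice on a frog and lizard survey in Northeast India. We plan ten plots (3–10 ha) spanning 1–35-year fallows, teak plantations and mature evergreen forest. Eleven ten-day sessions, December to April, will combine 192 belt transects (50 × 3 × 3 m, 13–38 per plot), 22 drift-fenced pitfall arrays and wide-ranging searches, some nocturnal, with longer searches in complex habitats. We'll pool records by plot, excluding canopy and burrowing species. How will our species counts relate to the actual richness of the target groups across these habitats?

Consider what a forest frog experiences during your survey. From December into March, nights are cool and rain is scarce. Moving costs it water, so it sits under a log or deep in litter, silent as you pass and never meeting your drift fence. It belongs to your target fauna, but may only become active with April showers or the monsoon. A forest skink, in cool shade, also emerges only briefly and has abundant cover. A lizard in young fallow or leafless teak, however, warms each morning, basks and runs visibly when you approach.

Could your effort overcome that difference? About 110 days, three methods and longer searches in complex habitats should find most of the few, common species in open plots. But each transect covers only 150 square metres, giving roughly 0.2–0.6 ha per plot, and you average about two pitfall arrays per plot. Mature forest probably holds many more scarce, patchily distributed species, each offering few encounters. Extra searching helps with these, but much less with animals that stay hidden all season. The shortfall is unlikely to reverse a strong forest advantage, but could readily shrink it or reorder similar plots.

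Expect your counts to be minimum values, closest to actual richness in young fallows and teak, and furthest below it in old fallows and mature forest, especially for frogs. You will probably understate the forest's advantage and overstate recovery. Plot accumulation curves separately for frogs and lizards in each plot, expecting forest curves still to be rising, and compare at equal sample coverage. Add early monsoon visits if possible, since estimators cannot recover species that were never available for detection.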